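In young adults who can report which cue predicts the target in a speeded visual task, high-probability cues come to evoke a larger P300 than low-probability cues. In smaller subsets of trials matched for response time (RT), the waveforms largely overlap and a strict whole-scalp test detects no difference. Yet a difference resembling the original appears between fast and slow trials with the same high-probability cue. Reading the usual high-minus-low subtraction as pure knowledge could therefore understate what people know. Results differ between labs, so check this in your own data.

The enhancement probably reflects using the cue to prepare on that trial, although simply noticing a cue known to matter would also fit. Selecting trials by RT changes more than speed, however. It leaves fewer trials and can shift which people and moments contribute, especially when pairs cross participants. Switching from a test on selected electrodes to a strict whole-scalp test can also hide a remaining effect.

Run both comparisons before interpreting the subtraction.

1. Measure knowledge separately, and analyse late trials from participants who report the predictive relation. A correct forced-choice guess is not enough. Measure the parieto-occipital P300 at 300–600 ms after the cue, using the same statistical test throughout.

2. Within participants, pair low- and high-probability trials whose RTs differ by less than 5 ms, and compare their amplitudes. Repeat at 10 and 15 ms.

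3. Within participants, compare the fastest and slowest thirds of high-probability trials.

4. Draw unmatched high- and low-probability subsets, as small as the matched sets and from the same people. Compare the matched and unmatched effects using confidence intervals. If the unmatched subsets also lose the effect, its disappearance after matching is uninformative.

The pattern applies to group averages in people who discover the contingencies themselves. Don't assume that it carries over to passive or unspeeded tasks, instructed contingencies or individual scores.

The usual subtraction is still right for showing that a group has learned. A reliable difference between equally frequent, randomly assigned cues is evidence of learning, whether it reflects knowing or using the contingency. Its absence does not rule learning out. If each participant's RT distributions are the same for both cues, the subtraction is already effectively matched.

If the small unmatched subsets keep the effect, matching clearly shrinks it, and fast trials show a larger P300 than slow ones, report the P300 as tied to performance in your task and rely on your separate measure for knowledge. If the effect survives matching, treat it as carrying cue information beyond response speed.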